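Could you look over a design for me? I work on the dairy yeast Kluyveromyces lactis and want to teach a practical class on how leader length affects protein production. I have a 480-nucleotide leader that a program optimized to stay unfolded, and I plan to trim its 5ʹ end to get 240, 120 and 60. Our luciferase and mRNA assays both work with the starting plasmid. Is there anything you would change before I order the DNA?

Yes, I would redesign it. Avoiding folding can enrich cytosine-rich motifs reported to repress translation in Saccharomyces cerevisiae. Longer leaders collect more, mimicking a length effect. Reoptimize with those motifs and upstream start codons excluded, including at junctions. Disallowing adjacent cytosines is a simple, untested way to remove the motifs. Keep the first 45 nucleotides and start context unchanged, and vary the interior. Baker's yeast suggests losing roughly half over your range, but your species may differ. If the decline is much steeper, rewrite suspect segments at equal length and measure again.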